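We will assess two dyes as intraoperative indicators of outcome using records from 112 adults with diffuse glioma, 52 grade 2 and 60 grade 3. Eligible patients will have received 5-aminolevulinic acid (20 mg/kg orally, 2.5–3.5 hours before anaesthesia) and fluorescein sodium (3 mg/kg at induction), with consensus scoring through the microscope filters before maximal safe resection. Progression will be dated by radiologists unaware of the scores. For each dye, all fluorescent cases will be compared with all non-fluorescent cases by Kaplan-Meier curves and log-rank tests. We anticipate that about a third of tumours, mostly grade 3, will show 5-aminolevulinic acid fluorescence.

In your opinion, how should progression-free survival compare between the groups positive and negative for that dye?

Progression-free survival should be shorter in the 5-aminolevulinic acid-positive group, with its Kaplan-Meier curve falling earlier. Whether the log-rank test reaches significance will depend on follow-up and the number of progressions.

Visible protoporphyrin IX accumulation tends to mark densely cellular, proliferative tissue, including anaplastic foci. You expect roughly 37 positive tumours, mostly grade 3, leaving about 75 negative tumours enriched for grade 2. Fluorescence may help surgeons remove more tumour, but that is unlikely to outweigh this biological difference.

Could the separation simply reflect grade? Much of it may, but that would not undermine your stated aim. Definitive grade is usually unavailable during surgery, so a dye that reveals aggressive disease at that moment is a real indicator of outcome, even if it works entirely by tracking grade. Adjustment for grade and molecular subtype would be needed for the separate claim that fluorescence adds information beyond final pathology. For an intraoperative indicator, the pooled comparison is appropriate, and fluorescence should signal earlier progression.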